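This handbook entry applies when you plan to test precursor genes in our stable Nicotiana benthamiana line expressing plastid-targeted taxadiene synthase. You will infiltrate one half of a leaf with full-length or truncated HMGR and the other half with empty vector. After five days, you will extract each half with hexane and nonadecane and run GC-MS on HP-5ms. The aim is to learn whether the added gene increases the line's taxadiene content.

1. Infiltrate wild-type plants with the same HMGR culture. HMGR raises a host compound that nearly coelutes with taxadiene, and every leaf of the stable line contains the synthase, so only wild type provides a booster-only control.
2. Keep the empty-vector halves as the synthase-only baseline. The compound is not evident in the line without added HMGR, so pairing the halves cannot cancel it.
3. Acquire m/z 30–300 for all three extracts. Monitoring only 272, 257, 122 or 107 would count both compounds and could create an apparent improvement.
4. Examine the peak and its leading edge for 218, 203, 175 and 147. These mark the host compound even when the trace looks like one peak. Expect about tenfold more with truncated HMGR.
5. Integrate normally if infiltrated wild type lacks the compound and the boosted line's entire peak matches taxadiene.
6. Otherwise, try changing the oven program or column first. Judge separation with mixed baseline and wild-type booster extracts, which together supply both compounds.
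7. Report yields from separated peaks, and record any unresolved comparison as undetermined.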